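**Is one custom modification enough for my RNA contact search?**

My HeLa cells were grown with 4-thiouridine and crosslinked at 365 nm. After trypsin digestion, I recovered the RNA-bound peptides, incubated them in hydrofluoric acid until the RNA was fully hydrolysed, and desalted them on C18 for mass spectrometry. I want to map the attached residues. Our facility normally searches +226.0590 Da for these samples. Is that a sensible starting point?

Yes, use the facility's setting. A short list becomes risky when samples are prepared with nuclease P1 and TiO₂. Phosphates survive that route, and the leading adduct can carry two of them (+385.9916 Da), although the enzyme's specificity suggests one.

Your hydrofluoric acid step settles the matter. Complete treatment cleaves the RNA's phosphate ester bonds and leaves a nucleoside on the peptide, so there is no reason to add phosphate-bearing forms. Subtracting H₂S (33.9877 Da) from 4-thiouridine (260.0467 Da) gives your +226.0590 Da.

Set that as a variable modification on any amino acid, with one per peptide and at least two missed tryptic cleavages. If the software permits, include loss of the sugar during fragmentation, which leaves +94.0167 Da on the fragments. Filter the modified matches against decoys at 1% false discovery rate. Report a particular residue only where the fragment series distinguishes it from its neighbours, and otherwise report the stretch of peptide that contains the contact.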